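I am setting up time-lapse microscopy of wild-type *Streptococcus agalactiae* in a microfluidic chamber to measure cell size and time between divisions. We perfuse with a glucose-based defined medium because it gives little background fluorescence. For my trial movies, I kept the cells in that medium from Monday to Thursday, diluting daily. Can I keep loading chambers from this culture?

Start afresh, because you may be filming a mixture of genotypes. Even one night in defined medium can favor cells with mutations in *fabT*, which encodes the repressor of fatty acid synthesis. Raise each starter in Todd Hewitt, wash exponential cells twice, and let them first meet defined medium at loading. Leave the earliest one or two divisions out of your analysis. Selection can continue under perfusion, so sequence *fabT* from pooled cells before and after imaging. Few cultures underpin this advice, and clean Sanger traces can hide variants below roughly 15–20%.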